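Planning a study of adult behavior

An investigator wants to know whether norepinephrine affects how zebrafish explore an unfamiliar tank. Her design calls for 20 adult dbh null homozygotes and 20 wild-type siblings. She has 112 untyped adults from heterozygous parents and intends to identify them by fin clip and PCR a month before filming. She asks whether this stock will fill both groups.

It probably will, provided the mutants survive being identified. Each homozygous class should number N/4, here 28, with a standard deviation of √(3N/16), or about 4.6. However, standard tricaine anesthesia at 0.16 mg/ml often kills adult dbh nulls, so routine clipping could erase her margin before filming begins.

She should anesthetize the entire stock at 0.08 mg/ml, which the nulls survive. Adding 10 ml of buffered 4 mg/ml stock to 490 ml of system water gives this strength. Trying the standard bath on a few animals first is no safeguard, since most will be tolerant siblings and any casualty is likely to be a needed mutant.

Each fish is treated singly, clipped once it has lost balance and ignores a gentle tail pinch, and returned immediately to fresh water. Slow induction does not justify a stronger bath. Because the dose comes from a single laboratory's practice, she should also genotype any fish that dies.

Homozygotes sometimes die during or soon after mating as well, so heterozygotes should supply any crosses needed in the meantime.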